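A spot test is meant to show which bacteria a phage can infect. Drops go onto a bacterial lawn, and clear plaques mark success. But plaques need round after round of infection to travel through agar, and some phages reproduce without making any. Whenever a signal requires sustained growth, a real but sluggish process can go unseen.

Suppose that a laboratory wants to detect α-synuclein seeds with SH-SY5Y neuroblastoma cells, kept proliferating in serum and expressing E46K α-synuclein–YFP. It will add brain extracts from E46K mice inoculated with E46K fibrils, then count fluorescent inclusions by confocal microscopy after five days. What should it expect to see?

An inclusion, like a plaque, appears only after much amplification, and here the cells are multiplying too. The laboratory might see nothing and wrongly pronounce the brains free of seeds.

For these cells that remains a suspicion. In dividing HEK293T cells, however, the matching E46K reporter can miss such seeds completely, possibly because division outruns aggregation. Adding a second, accelerating mutation, A53T, reveals them.

The laboratory should therefore try full-length E46K,A53T–YFP beside its original reporter, using brain with confirmed aggregates and giving each reporter its own control-brain baseline. If the problem carries over, only the double mutant should respond clearly, and that is the one to use.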